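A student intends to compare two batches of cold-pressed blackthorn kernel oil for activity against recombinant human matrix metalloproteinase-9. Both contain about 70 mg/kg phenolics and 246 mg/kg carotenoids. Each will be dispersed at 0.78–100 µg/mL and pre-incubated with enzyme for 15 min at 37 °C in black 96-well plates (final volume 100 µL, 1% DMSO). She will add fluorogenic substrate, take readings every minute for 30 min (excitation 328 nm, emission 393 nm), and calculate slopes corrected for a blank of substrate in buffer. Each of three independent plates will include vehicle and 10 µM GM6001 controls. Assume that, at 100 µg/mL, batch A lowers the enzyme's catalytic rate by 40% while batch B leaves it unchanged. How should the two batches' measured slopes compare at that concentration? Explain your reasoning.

The initial slope is proportional to catalytic rate, so batch A should give about 60% of the vehicle slope and batch B about 100%.

The blank contains no oil, so could the oil's own fluorescence distort this? A constant signal would only raise the intercept. To alter the slope, it would have to drift at a rate comparable to product formation. At 100 µg/mL, however, the oil supplies only about 7 ng/mL phenolics and 25 ng/mL carotenoids, roughly tens of nanomolar each. Carotenoids barely fluoresce, and even complete bleaching of such a trace of phenolics would be small beside the hundreds of nanomolar of bright product that a typical assay generates. These amounts also absorb too little light to dim the signal appreciably. Moreover, the batches contain the same amounts, so any slight drift should be similar in both.

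The straightforward expectation therefore holds. Batch A's corrected slope should be about 40% lower than batch B's, and batch B's should match the vehicle control within experimental error.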